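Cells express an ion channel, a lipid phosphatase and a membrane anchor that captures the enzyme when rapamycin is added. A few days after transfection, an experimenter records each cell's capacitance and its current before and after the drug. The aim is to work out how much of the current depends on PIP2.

A hasty after/before ratio can make a sensitive channel look insensitive. Let D be undisturbed current density. The enzyme, already active before recruitment, removes a fraction b, leaving D(1 − b). Rapamycin removes a further fraction r, leaving D(1 − b)(1 − r). Dividing gives 1 − r, so b vanishes, even when it approaches one.

Recovering b requires D, which dead phosphatase plus anchor supplies. Record both groups without rapamycin, retain low-current cells, and divide current by capacitance. Then b = 1 − (mean active density / mean dead density). Findings vary between laboratories, so measure b before interpreting r.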